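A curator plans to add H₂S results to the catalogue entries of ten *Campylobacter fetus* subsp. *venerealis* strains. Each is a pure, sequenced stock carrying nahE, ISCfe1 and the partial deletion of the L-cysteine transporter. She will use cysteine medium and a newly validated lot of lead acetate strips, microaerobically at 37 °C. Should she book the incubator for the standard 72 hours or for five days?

Faulty strips are the obvious source of false negatives, but this lot has just been validated.

The subtler issue is that ending an observation can confuse a delayed response with a missing one. Mouse stem-cell models of the blood-brain barrier, for example, look defective at two days although they tighten within about a week. In this assay, around a fifth of biovar intermedius isolates remain negative at 72 hours, so uncharacterised negatives need a five-day reading, followed by transporter PCR if unchanged.

Extra time helps only when some of the samples possess the capacity being tested. All ten of these strains carry the deletion that marks the non-producing biovar venerealis, so there is no slow intermedius among them to uncover. The curator should book 72 hours, read the strips once, and enter the results with the method and incubation time.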